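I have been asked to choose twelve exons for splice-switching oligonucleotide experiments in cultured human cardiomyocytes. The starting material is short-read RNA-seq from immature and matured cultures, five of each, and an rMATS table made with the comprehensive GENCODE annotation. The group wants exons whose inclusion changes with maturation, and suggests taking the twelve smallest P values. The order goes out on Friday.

Before we buy anything, I need to know that both forms of each exon event exist in these cells. GENCODE includes isoforms from many tissues, and rMATS builds its comparisons from them. Unexpressed isoforms can lengthen the significant list considerably, probably by sharing junctions with transcripts that do change. A tiny P value could therefore point me to a nonexistent structure.

I will rerun the same BAM files with only the isoforms supported in either culture stage, pruning gently. Then I will match events by coordinates, allowing swapped path labels, and flag those found only with full GENCODE. Some will be real, so I won't simply delete them.

The deciding step is checking each path. We have no long reads, so I will pool both stages and require split reads on the upstream inclusion junction, the downstream inclusion junction and the skipping junction. The summed inclusion count could conceal a zero.

I will record the unsupported share for each annotation across minimum read counts. This filter is unvalidated, so my twelve get RT-PCR before we order.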